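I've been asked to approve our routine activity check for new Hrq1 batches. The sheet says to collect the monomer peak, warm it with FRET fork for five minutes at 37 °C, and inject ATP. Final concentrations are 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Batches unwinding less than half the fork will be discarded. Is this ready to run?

The sheet treats the yield from a single assembly sequence as a property of the protein. Yet what an enzyme sits with beforehand can change its performance, and a fixed routine would hide that behind perfectly reproducible traces.

Our sequence gives Hrq1 its DNA first. Good enzyme can plateau around 30% that way, yet reach around 70% on the same fork when given ATP first. The mechanism is unsettled, and taking the monomer peak doesn't remove the effect. Our cutoff lies between those values, so we could throw away healthy batches.

Before signing, I'll split a trusted batch and compare mixing orders. Half will follow the sheet. Half will warm for the same five minutes with ATP and magnesium, then start with fork, at identical final concentrations. I'll write the chosen order into the sheet and set the cutoff for that order and fork.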